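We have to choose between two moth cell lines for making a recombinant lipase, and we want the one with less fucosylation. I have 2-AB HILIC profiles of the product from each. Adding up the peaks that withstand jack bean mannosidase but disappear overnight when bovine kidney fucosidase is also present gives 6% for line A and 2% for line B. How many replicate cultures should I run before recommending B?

Establish what those peaks are before growing replicates, since replication would only repeat a wrong assignment. Kidney fucosidase preparations can include as much as about 0.2% β-N-acetylglucosaminidase. In a long incubation, that appears sufficient to remove the GlcNAc shielding a mannose arm, after which mannosidase consumes the glycan. Line A might just make more hybrid or truncated complex glycans. Your sum can also miss real fucosylated species, because core fucose gives no protection from mannosidase.

For each line, run an untreated portion beside three single digests, using glucosaminidase, mannosidase and fucosidase. Peaks that respond to glucosaminidase and at least partly withstand mannosidase have terminal GlcNAc. Next, obtain compositions by mass spectrometry, distinguishing fucose (146.06 Da) from GlcNAc (203.08 Da) and allowing for both. Whether your lot is responsible remains an inference until you see it remove GlcNAc from a fucose-free standard under matching conditions.

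Recalculate each percentage as confirmed fucosylated area divided by total area, times 100, using the untreated profile. Plan replicates around that difference, which could shrink or reverse.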